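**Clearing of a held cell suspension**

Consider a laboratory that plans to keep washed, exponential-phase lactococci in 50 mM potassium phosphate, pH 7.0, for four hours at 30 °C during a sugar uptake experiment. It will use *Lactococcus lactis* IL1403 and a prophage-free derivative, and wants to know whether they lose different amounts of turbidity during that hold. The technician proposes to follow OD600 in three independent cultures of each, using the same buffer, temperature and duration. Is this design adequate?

The design is adequate. The choice of conditions becomes a problem when a match in one assay is used to claim that two strains are alike in autolysis generally. This pair, for example, lyses alike in Triton X-100 and weakly in plain buffer at 30 °C, although the prophage-free strain lyses faster in plain buffer at 37 °C.

Here, however, the question concerns four hours in plain buffer at 30 °C, and the proposed measurement reproduces that hold exactly. Behavior at another temperature or in detergent cannot change the answer.

The technician should adjust each washed suspension to an OD600 of 0.7 and read it every 15 minutes. After blank subtraction, percentage lysis is 100 × (1 − ODt/OD0), where OD0 is the initial reading and ODt is the reading at time t. The difference between strains is then judged against variation among the independent cultures. If both lose little turbidity and agree within that variation, the laboratory should conclude that they are similarly stable during the hold and proceed with the uptake experiment.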